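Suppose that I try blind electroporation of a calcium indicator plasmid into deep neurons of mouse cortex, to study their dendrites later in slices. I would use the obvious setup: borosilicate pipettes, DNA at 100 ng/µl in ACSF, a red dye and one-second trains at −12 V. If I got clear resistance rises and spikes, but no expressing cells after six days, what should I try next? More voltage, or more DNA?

Notice that all your reassuring signs would come before the membrane is breached. They show that a cell was there, and say nothing about how it handles the surrounding liquid once that can leak inside. Sodium-rich liquid may harm a porous cell by running down its gradients, although the cause hasn't been established.

Your liquid is ACSF, and good contacts without expression are just what it gives in mouse cortex, as far as the thin evidence goes. Adjusting dose or voltage would leave it in place, and you might end up discarding a sound indicator. Higher voltages can also label neighbours.

Change the fill first, to potassium gluconate internal solution (in mM: 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP, 0.4 Na-GTP; pH 7.3, 290 mOsm), and verify the plasmid stock. Keep your pulses. Treat an 8–10% rise as close enough, and abandon silent contacts that won't fire to 2–5 ms current injections. Judge the change over two or three brains, budgeting on only about two labelled cells per twelve penetrations.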